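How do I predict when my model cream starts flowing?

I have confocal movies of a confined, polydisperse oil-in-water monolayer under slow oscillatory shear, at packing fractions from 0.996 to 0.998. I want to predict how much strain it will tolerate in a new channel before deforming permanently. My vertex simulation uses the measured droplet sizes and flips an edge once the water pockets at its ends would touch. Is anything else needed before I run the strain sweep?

Calibrate the flip length from your movies first. Follow many shrinking contacts and record the distance between pocket centers when rapid collapse starts, checking other frame rates and shear rates. Even non-adhesive contacts can give way with about one pocket width still flat. Your current cutoff could therefore be half what it should be, overstating the strain your cream tolerates.

Write the cutoff as ℓ = α√((1−φ)/ρ), with ρ droplets per area and φ measured equatorially in each movie.

Next, check yielding. Triangulate droplet centers and area-average the triangles' elongation tensors Q, each of magnitude ln(aspect ratio)/2. Divide the time-averaged dQxx/dt, following the flow, by the time-averaged pure shear rate Vxx to get f. Fit f = 1 − 0.5 exp[(q−Q*)/λ], where q = sign(Vxx)Qxx and λ is a width. Adjust α until quasistatic simulations at your experimental amplitude reproduce the yield elongation Q*.

Include both 2.0 and 4.4 in that scan, though the latter is model dependent and comes from one emulsion. Keep ℓ√ρ below about 0.3 for reliable simulations, then run your sweep.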